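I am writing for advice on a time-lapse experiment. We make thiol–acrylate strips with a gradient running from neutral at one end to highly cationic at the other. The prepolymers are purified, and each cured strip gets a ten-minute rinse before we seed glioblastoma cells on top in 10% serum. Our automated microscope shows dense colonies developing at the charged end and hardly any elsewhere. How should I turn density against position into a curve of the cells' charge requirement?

What stands out is that ten-minute rinse, which is the only cleaning your cured strips receive. Purifying prepolymers does not remove what remains unbound after crosslinking. Such residues probably hinder attachment, while strong charge compensates, so even uniform contamination could draw the gradient you see. Fitting it now could turn a processing effect, possibly as large as tenfold, into a biological requirement.

1. Cast matched strips for three treatments: your present rinse, ethanol alone, and dialysis followed by ethanol. Stagger casting so they are seeded together, each in its own dish.
2. Dialyze the third set in a large volume of water for several days, replacing it daily. This is the step that matters most, and you should not assume overnight will do.
3. Immerse both ethanol sets in 70% ethanol for one hour. The undialyzed set shows how much ethanol achieves alone.
4. Wash all strips three times with sterile PBS, then hold them in medium for one hour at 37°C.
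5. Seed them with tissue culture plastic controls. Count fixed zones after a few hours to capture attachment. On days 3 and 7, record live density, spread area and circularity (4π × area/perimeter²).
6. Divide charged-end density by neutral-end density for each treatment. Test the charge-by-purification interaction with a two-way ANOVA on biological replicates, treating position within a strip as a repeated measure.
7. Lengthen dialysis until neutral-end counts stop rising. Remeasure stiffness and swelling in PBS, because esters can hydrolyze and swelling can shift your position scale.

If the profile flattens because the neutral end fills in, these cells do not require a cationic network. Look closely at the weakly charged zone, where cells may remain round despite better counts. Support for this effect comes from a narrow range of conditions, with no leachable identified. Until you have compared treatments, your curve describes only the strips as prepared.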